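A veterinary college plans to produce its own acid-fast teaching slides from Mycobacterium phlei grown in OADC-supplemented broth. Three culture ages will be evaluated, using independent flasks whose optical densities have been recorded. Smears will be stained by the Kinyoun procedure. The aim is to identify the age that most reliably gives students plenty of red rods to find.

All ages will be compared on slides fixed with heat followed by UV-C. Heated albumin alone is a weak adhesive, so uneven losses during rinsing could otherwise decide the ranking. Irradiation makes the albumin already supplied by OADC retain the bacilli.

Each 30–50 µL drop will cover a circle 1 cm wide, dry fully and spend 2 hours at 65°C. The bare smear will then face a crosslinker's lamps for 10 minutes at about 3.5 mW/cm², or a closed cabinet's germicidal lamp for at least 4 hours. Neither treatment will be assumed to sterilize it.

Performance with this organism and lamp needs checking. A triplicate time series with paper-covered controls will establish the shortest adequate exposure, which will then be held constant. We will also check the sparsest culture, since UV can weaken staining. Medium-only slides will show how much red background and debris to expect.

The endpoint is well-stained bacilli per 100 fields at 1,000×, read under code. Ages will be compared by median count and consistency between flasks.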